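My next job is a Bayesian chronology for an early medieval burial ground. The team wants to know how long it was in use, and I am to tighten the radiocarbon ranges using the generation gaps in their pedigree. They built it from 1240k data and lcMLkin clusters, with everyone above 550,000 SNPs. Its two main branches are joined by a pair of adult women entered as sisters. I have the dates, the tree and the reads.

If those women are mother and daughter, one branch shifts by a generation, and my chronology shifts with it. Good coverage doesn't stop lcMLkin from grouping such pairs with siblings, so I'll verify the first-degree links before modelling. I'll run GLIMPSE and ancIBD, expecting segments over 12 cM to cover almost everything for parenthood and about three quarters for sisters. I'll also plot windowed mismatch rates against the unrelated average, b. A steady 0.75b means parenthood, while long stretches at 0.5b, 0.75b and b mean sisters. Agreement decides each link. Otherwise I'll date the alternative trees.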